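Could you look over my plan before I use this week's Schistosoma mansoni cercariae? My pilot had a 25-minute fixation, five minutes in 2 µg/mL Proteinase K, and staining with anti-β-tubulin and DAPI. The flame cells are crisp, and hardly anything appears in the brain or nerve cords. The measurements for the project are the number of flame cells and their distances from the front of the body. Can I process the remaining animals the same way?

Images like yours arise because brief Proteinase K treatment often removes neural tubulin labeling while flame cell cilia stay bright. That causes trouble when nerves or synapsin are the target, which calls for a protease-free preparation. You are measuring only flame cells, so their selective labeling helps, and you can go ahead. Keep the short fixation, digest for 5 minutes in 2 µg/mL Proteinase K with 0.5% SDS in PBS containing 0.3% Triton X-100, and post-fix for 10 minutes in 4% formaldehyde. Then stain and count as planned.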